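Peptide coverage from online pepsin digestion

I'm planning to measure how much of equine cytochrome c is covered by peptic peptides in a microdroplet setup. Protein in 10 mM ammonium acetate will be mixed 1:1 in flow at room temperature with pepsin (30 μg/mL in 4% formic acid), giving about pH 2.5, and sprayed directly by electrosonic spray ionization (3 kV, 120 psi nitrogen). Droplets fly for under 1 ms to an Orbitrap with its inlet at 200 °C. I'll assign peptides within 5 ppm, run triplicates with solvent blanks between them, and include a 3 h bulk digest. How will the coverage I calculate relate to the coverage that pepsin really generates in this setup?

The Orbitrap reports mass and charge, whatever broke the bond, so I first ask what I would see if pepsin did nothing. Could acid and spraying supply the peptides? Dilute formic acid cleaves mainly beside aspartate, but useful rates require sustained heating, and equine cytochrome c has no especially labile Asp-Pro bond. Brief contact at pH 2.5 and room temperature should do very little. Evaporation concentrates the acid but also cools the droplets, and passage through the 200 °C inlet is brief. In-source fragmentation could give y ions identical to C-terminal peptides, but electrosonic spray is gentle at ordinary ion-transfer settings. Without pepsin, I would expect an intact protein charge envelope with too few fragments to build appreciable coverage. Solvent blanks only address background and carryover, though a quick enzyme-free spray would document this.

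What else could match my list? Pepsin cuts broadly, so I must allow many subsequences, and 5 ppm cannot separate isomers or exclude every pepsin autolysis product. A few assignments may be ambiguous. To change coverage much, however, they would have to land on stretches that no real peptide covers. With only 104 residues and typically overlapping peptic products, most should be redundant. I would use MS/MS on any long or weak match that alone supports a region.

Could real products be hidden? Without chromatography, residual protein and abundant peptides can suppress weak ions, but the same overlap means that losing a peptide seldom loses all its residues. I do need to include the covalent heme on peptides spanning Cys14 and Cys17, and the N-terminal acetyl group, to avoid artificial gaps.

I therefore expect the calculated coverage to closely reflect what pepsin really generates, with no substantial inflation from acid or spray cleavage. That figure belongs to the whole setup, including any digestion between the mixer and the emitter, and need not equal the 3 h bulk value.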